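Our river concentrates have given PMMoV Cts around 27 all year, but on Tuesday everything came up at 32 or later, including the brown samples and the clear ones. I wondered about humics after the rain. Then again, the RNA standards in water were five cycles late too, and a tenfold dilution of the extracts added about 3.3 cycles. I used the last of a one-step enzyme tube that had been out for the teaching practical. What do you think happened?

My best bet is that the one-step enzyme lost activity while it was out for the practical. Reverse transcriptase is usually the more fragile component, and poor cDNA yield would delay samples and RNA standards alike.

Humics don't fit. The standards in water were just as late, and 3.3 cycles is what a tenfold dilution should add without inhibition. Degraded standards or poor virus recovery wouldn't explain both sets shifting together either.

Check Tuesday's run file first, then rerun a fresh RNA standard aliquot and a few of the same extracts, brown and clear, with a new enzyme tube. Keep the other reagents the same, and include a no-template control and, if possible, an older extract with a known Ct. The possibilities, likeliest first, are:

- The enzyme was damaged. If the samples return to about 27 and the standards recover, you can carry on with the new tube.
- The setup was wrong. Look for a missing or altered RT step, especially if the class used the cycler, and compare threshold and baseline settings with a good run. Coming up short on enzyme at the bottom of the tube would also do it, and the repeat would fix that too.
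- Another shared reagent has deteriorated. If the repeat is still late, replace the buffer, primers, probe and water, particularly anything the class used.

If you have a PMMoV DNA standard, add it to that plate. Should the delay persist, normal DNA with late RNA points to the RT step or RNase contamination, while both being late points to the PCR reagents or cycling.

Repeat Tuesday's samples rather than correcting by five cycles, along with any other targets run with that tube, since weak positives could have disappeared. The extracts should be fine if kept at -80 °C, so there is no need to re-extract. For the next practical, give the class its own aliquot.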